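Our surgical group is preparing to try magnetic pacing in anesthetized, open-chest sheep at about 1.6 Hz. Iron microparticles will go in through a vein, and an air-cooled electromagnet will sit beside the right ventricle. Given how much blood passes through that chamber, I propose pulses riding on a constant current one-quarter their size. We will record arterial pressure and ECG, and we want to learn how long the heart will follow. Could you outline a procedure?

Each captured beat arises when the magnet pulls the gathered particles against the ventricular wall and the muscle responds. Keeping particles there is not sufficient. In rats at 5 Hz, a constant current in the proportion you propose nearly wipes out capture, as do 40 ms gaps, yet the same particles will pace once the pulses are brief and start from zero. The reason is unsettled. Whether a large, slow heart pays the same penalty is also unknown, so the plan includes a check.

1. Gather the particles with steady current. The rat recipe is 15 mg of 7.6 µm particles, collected for 30–60 seconds at about 0.2 T and 42 T/m. You will have to establish the sheep dose and the current for your geometry.

2. Change to square pulses with nothing between them. About 60 ms works at 1.6 Hz in open-chest pigs, which makes it a reasonable starting point. Sines and ramps do much worse, on limited evidence from isolated hearts.

3. Verify that the current drops to zero, and fit a low-coercivity core so the field does too. Transitions of about 20 ms are workable.

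4. Score beats that keep time with the pulses on the arterial line. The coil will distort your ECG.

5. Watch the coil temperature. About two minutes of pacing is possible in pigs, though the evidence is thin, and an uncooled coil can overheat in that time.

6. To assess your proposal, run it first on a fresh load, then remove the constant current without injecting more. If more beats follow, discard it. If neither version paces, review particle load, magnet placement and field. Any other result is undecided, since capture fades and handicaps the later run, so compare the two in separate, freshly loaded sheep.

Unless that comparison favors the constant current, measure pacing duration with the field off between brief pulses, and accept losing some particles.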